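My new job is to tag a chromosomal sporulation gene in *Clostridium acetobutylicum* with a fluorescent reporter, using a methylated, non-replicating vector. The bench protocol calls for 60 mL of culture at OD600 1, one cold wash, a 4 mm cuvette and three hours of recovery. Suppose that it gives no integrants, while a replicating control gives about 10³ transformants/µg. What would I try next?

I'd be asking for two unlikely things in succession, entry and recombination, from a culture grown for bulk. When the first step is weak, failure says almost nothing about the second, and the growth stage of the cells can affect that first step greatly.

The control would look reassuring because it makes colonies, but 10³ is low. Cells a thousand times better give only 10–20 integrants. Zero is therefore what I should expect, and I could waste a month redesigning the fusion in the belief that it was harmful.

So I'd change the cells first. An early exponential harvest, with two washes and longer recovery, can reach millions of transformants per microgram. Younger cells may be more permeable to DNA, though that's untested.

I'll set up serial dilutions overnight and add 10 mL of one that's still growing vigorously to 310 mL of 2×YTG. I'll stop at OD600 0.2–0.25, however thin it looks, since the fivefold volume supplies the cells. After two washes in ice-cold anaerobic sucrose-phosphate buffer, I'll resuspend in 1.6 mL, add DMSO to 10%, pulse 590 µL with at least 10 µg and recover for four hours.

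Since some labs see less benefit, I'll repeat the replicating control on that batch. Spare cells reportedly keep at −80°C, but I'll test a thawed aliquot before relying on them.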